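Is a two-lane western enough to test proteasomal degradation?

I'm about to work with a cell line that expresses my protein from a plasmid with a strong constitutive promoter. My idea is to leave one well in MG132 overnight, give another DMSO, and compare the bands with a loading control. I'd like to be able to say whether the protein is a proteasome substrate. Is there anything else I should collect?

Best answer: Collect RNA from every condition that goes on the gel, treat it with DNase and measure your transgene by RT-qPCR. A loading control can't show whether the cells kept making your protein.

That assumption fails for CMV-driven serum amyloid A in chicken LMH cells. After 24 hours in 50 µM MG132, there is less of its mRNA and far less protein, despite the constitutive promoter. How widely this applies is still unsettled, so test your own construct.

Also record viability, probe for polyubiquitin and compare raw reference Cts from equal amounts of RNA. Include the medium if your protein is secreted. If you lose transcript or viable cells, a reasonable first adjustment is 1–10 µM for 2–8 hours, with the checks repeated because it may not help.

Trust the conventional reading when the drug has inhibited the proteasome in healthy cells without changing your mRNA. If the mRNA drops with the band, don't call the protein a substrate or a non-substrate from that blot. Measure its turnover in a short chase.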